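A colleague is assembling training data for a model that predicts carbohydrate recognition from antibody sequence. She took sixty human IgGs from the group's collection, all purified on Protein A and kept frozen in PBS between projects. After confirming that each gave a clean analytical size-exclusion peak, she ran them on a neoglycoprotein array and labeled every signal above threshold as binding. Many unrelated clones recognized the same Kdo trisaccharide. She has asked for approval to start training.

These labels are not ready, because they may record storage history as well as specificity. Freezing IgG in buffer alone can create binding to a few particular spots, and a normal chromatogram does not exclude this. Kdo trisaccharide is one known trouble spot. A model could learn which antibodies are easily damaged and present that as carbohydrate recognition.

She should first audit the existing scans. Freezing artifacts also favor dinitrophenylated albumin, while acid damage can involve highly charged glycosaminoglycans and linker-dependent signals. The evidence comes from few antibodies on one platform, so she should map her own array's vulnerable spots by comparing a fresh anti-protein IgG with deliberately freeze–thawed and acid-treated portions.

Clones that bind only those spots should be withheld as unresolved, since some could be real binders. Signals that track charge or a single linker also deserve doubt, whereas binding across related glycans earns more trust.

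Important clones need retesting after preparative size exclusion or fresh expression. She cannot count on additives to repair the old stocks. New material should be handled as follows.

1. Shorten the Protein A acid exposure, neutralize immediately, and use preparative size exclusion where feasible.
2. Record the concentration and promptly profile a portion that has never been frozen.
3. Before freezing the rest, add 25 µL of 1 M trehalose per 100 µL, giving 0.2 M, or 10 µL of 10% BSA per 90 µL, giving 1%. Correct for the dilution. BSA interferes with absorbance, size exclusion and labeling, but is a sensible choice if trehalose might compete for a glucose-binding site.
4. Quickly freeze single-use portions, keep them at −80 °C, and thaw them once in water.
5. Carry the anti-protein control through the same purification and storage, and distrust any spots it binds.

Training can begin once the labels have passed these array checks and the retained hits have independent confirmation.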